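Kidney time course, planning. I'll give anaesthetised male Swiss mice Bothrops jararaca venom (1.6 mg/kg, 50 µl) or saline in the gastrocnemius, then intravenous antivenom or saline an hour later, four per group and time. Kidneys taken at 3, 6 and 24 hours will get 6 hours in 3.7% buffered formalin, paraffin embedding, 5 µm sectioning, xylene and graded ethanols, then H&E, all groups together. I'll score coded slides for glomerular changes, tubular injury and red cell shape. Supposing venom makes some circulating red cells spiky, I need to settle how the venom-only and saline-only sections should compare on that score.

My first concern is that processing can make red cells look spiky by itself. Osmotic changes before fixation can crenate them, and ethanol and hot paraffin shrink them, so I should expect some irregular cells even in saline-only kidneys. But buffered formalin stabilises their shape before they meet the solvents, and all groups receive the same treatment together. To create a false difference, the artefact would have to favour one group, and to hide a real one, it would have to deform most control cells. Ordinary paraffin sections generally retain plenty of smooth red cells, so a modest shared background is much more likely.

I also wonder about the six hours of fixation. That is short for the centre of an intact kidney, and cells in congested, poorly fixed vessels could distort more. However, a mouse kidney is only a few millimetres thick, and the cortex is reached early. Bisecting it promptly and scoring comparable cortical vessels should keep this effect small.

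Then there is whether I can see the spikes. Mouse red cells are roughly 6 µm across, so a 5 µm section cuts many of them, and packed cells hide each other's outlines. I will miss some abnormal cells, which should weaken the contrast without reversing it. Separate cells in open lumens should still be readable under oil immersion.

So I expect venom-only sections to score higher for spiky red cells than saline-only sections at the times when those cells are circulating, with a low but probably nonzero control score. An excess over time-matched controls on coded slides can reasonably be attributed to venom. I would keep the plan, treat the score as relative rather than as the percentage in blood, and call the cells spiculated, since sections distinguish echinocytes from acanthocytes poorly. A drop of glutaraldehyde-fixed blood at collection would settle the type if I need it.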